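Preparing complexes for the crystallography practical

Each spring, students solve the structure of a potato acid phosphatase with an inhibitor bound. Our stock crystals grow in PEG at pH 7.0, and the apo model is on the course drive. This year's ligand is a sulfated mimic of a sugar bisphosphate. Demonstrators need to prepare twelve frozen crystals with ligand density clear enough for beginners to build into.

1. Determine IC50 at constant substrate from pH 7.0 to well past the activity optimum. Charged mimics can lose a hundredfold in potency within a few units, so spiking growth drops may fail.
2. Select the most inhibitory pH that a spare crystal survives. Evidence from other enzymes is too sparse to choose for you.
3. Soak there in fresh PEG solution with roughly 0.5 M buffer to prevent drift, and near-saturating ligand to fill the site.
4. Cryoprotect without altering pH, buffer or ligand, because the complex can dissociate before freezing.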